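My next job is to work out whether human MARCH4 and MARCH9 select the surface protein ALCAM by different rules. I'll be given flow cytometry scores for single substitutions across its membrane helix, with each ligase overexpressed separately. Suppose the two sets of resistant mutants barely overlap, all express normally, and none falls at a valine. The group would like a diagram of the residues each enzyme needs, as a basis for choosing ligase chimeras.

The obvious move is to color two patches on a helical wheel and call them two binding requirements. But different escape patterns show only that different substitutions interfere. A ligase can be blocked by one change and yet accept a helix stripped of its native side chains, so I need to test each enzyme for that before drawing anything.

I'll request ALCAM with a full-length polyvaline membrane segment between its normal flanks. For each ligase, I'll compare that with wild type and one of its resistant mutants, staining after two days with and without expression. My score will be 1 − (log P − log B)/(log M − log B), with P, M and B the geometric means for ligase-expressing, ligase-free and untransduced cells.

Weak baseline staining would send me to another scaffold. If both ligases remove the replacement, neither gets a required patch. If both fail, I'll check it with a third ligase before restoring residues. If just one fails, the other confirms that the construct is usable, and I'll build the failing enzyme's map by adding residues back.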